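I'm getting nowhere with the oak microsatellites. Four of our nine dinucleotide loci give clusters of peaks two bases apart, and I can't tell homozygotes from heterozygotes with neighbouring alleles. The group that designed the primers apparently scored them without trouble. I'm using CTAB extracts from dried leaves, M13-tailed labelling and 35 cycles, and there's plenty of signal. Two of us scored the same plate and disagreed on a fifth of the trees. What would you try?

This sounds like dinucleotide stutter made worse by overamplification. Since you have signal to spare, I'd dilute the DNA to about 5 ng per reaction and drop to 28 to 30 cycles in total, keeping the eight or so M13 labelling cycles at 53 °C. Dilute the products too, because saturated main peaks make stutter look taller.

The next suspect is the M13 system, which often needs extra cycles and cooler annealing. Ask the designers for their protocol and example traces. If they used directly labelled primers, try one at your worst locus. If you also see shoulders one base apart, add a 30 minute final extension at 60 °C and PIG-tail the reverse primer.

To sort this out quickly, run eight trees, including disputed ones and some likely homozygotes, at 28 and 35 cycles with neat and tenfold diluted DNA.

Some stutter will remain, so score the shape. A homozygote normally has its tallest peak at the right, with a steady decline to the left. In a heterozygote with neighbouring alleles, the second major peak from the right is as tall or taller, because it includes the longer allele's stutter. Compare with homozygotes of similar size, since long alleles stutter more, then both rescore blind.

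If a locus still gives more than a few percent disagreement, replace it with a published oak trinucleotide EST-SSR.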